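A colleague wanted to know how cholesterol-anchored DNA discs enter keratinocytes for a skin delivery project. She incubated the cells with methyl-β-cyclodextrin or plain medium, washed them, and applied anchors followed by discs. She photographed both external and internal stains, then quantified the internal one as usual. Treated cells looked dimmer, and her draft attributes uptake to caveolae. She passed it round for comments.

The conclusion is premature, because the treated cells may have captured fewer discs. Inhibitors given beforehand can diminish surface binding as well as uptake, and cyclodextrin may interfere with cholesterol anchoring itself. She should quantify the external images, expecting a decline there too, although that needs confirming in keratinocytes. For each stain, she should subtract background and calculate treated divided by control. Comparable declines leave attachment as a possible explanation. A pathway claim needs less uptake than in untreated cells dosed to the same surface signal, with confirmation using a cholesterol-free anchor.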